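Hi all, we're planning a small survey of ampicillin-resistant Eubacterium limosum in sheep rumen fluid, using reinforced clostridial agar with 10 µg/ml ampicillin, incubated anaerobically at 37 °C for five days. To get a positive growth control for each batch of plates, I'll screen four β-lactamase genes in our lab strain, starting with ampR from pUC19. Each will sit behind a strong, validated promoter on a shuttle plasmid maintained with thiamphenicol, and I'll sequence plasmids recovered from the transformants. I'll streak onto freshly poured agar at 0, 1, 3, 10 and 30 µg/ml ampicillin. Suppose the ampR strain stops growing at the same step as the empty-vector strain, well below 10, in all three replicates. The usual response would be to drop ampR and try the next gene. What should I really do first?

Growth on these plates tells you whether enough ampicillin is destroyed before it reaches its targets outside the cell membrane. A strain making no enzyme could therefore look just like one that makes it but exports or folds it badly. That is a real possibility here, because ampR encodes TEM β-lactamase, which normally works in a Gram-negative periplasm, and E. limosum is Gram-positive.

Could something be hiding useful resistance, though? A damaged construct would, but you are sequencing plasmids recovered from the transformants. Plasmid loss is unlikely under thiamphenicol selection, and a strong, validated promoter makes absent transcription a poor explanation. Growth on the zero plate rules out dead inoculum or unsuitable conditions. Ampicillin decay over five days, or a heavy streak sharing its enzyme, would favour growth, so neither explains this failure. Overdosed plates would affect both strains, and a strongly resistant one should still outlast the empty vector.

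Your roughly threefold steps could conceal a small gain in resistance. But you need dependable growth at 10 µg/ml, and the strain has stopped well below that three times. Finer steps would not make it a usable control.

I might be tempted by a nitrocefin test on cells, supernatant and lysate, which could help separate missing enzyme from poor export. Yet whichever result came back, this construct would still fail on your survey plates. Replacing its signal peptide would mean new cloning with no assurance of success, while you already have three other candidates planned. That diagnosis would earn its time if they all failed, but it would not change your next move now.

So drop ampR and try the next gene. I am confident that is the right use of your effort. The result would show that this construct does not protect your strain at the concentration you need, which is all this screen has to decide.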